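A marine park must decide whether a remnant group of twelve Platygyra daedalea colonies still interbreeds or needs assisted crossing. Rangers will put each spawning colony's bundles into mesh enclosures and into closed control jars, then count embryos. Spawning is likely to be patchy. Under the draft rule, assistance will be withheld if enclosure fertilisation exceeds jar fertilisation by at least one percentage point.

**1. Could the group pass this rule without interbreeding?**

Yes. Bundles of this coral can self-fertilise in mesh while closed controls produce no embryos. Selfing alone can supply a percent or two, so the park could deny help to colonies that never fertilise each other.

**2. What measurement should feed the decision?**

The park needs outcrossing measured from parentage. Rangers should keep mothers' broods apart, collect late embryos as well as early ones, and rear them for at least 36 hours. They should genotype larvae, donors and nearby gravid colonies at about 650 filtered SNPs, then assign paternity with selfing allowed and each mother as a possible sire. Total fertilisation multiplied by the outcrossed fraction gives the estimate. It covers only sequenced survivors, so the numbers of larvae and mothers must accompany it.

**3. What can be decided without genotypes?**

Counts set a ceiling on outcrossing. If even that ceiling misses the target, the case for assistance stands. If it passes, true outcrossing could still be zero, so rangers should report the ceiling and keep assisted crossing in the plan.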